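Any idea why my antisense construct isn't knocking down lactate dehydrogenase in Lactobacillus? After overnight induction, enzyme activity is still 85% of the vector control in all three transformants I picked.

Most likely the antisense RNA is outnumbered, as ldh is among the most abundant transcripts in Lactobacillus. Overnight sampling could also hide a real effect, because induction fades and the enzyme is stable. Three matching transformants argue against a bad clone.

Induce at OD600 0.1, keep the culture exponential for four or five doublings by diluting into fresh inducer, then measure activity. Run strand-specific RT-qPCR for the antisense and for ldh, placing the ldh primers outside the antisense region.

- If activity now falls, timing was the problem, so harvest in exponential phase.
- If antisense is scarce, check the insert orientation and test induction with a reporter, then move to a stronger promoter or higher-copy vector. Nisin and sakacin systems both need their sensor and regulator genes.
- If antisense is plentiful but ineffective, try two or three fragments of 100 to 300 bases covering the ribosome binding site and start codon.
- If ldh mRNA falls but activity doesn't, suspect another enzyme. Many lactobacilli have both L- and D-LDH, and a pyruvate/NADH assay counts both. Measuring the two lactate isomers in spent medium is a quick check.

If redesigning doesn't help, switch to inducible CRISPRi, which usually represses much more strongly, or delete the gene. Expect a good knockdown to slow growth, and keep starter cultures uninduced so you don't select escapers.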